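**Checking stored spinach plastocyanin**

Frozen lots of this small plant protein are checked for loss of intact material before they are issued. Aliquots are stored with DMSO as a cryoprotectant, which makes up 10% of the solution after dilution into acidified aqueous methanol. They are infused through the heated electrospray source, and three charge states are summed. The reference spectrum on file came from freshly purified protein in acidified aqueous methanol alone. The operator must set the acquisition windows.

1. Expect lower charge than the reference shows. Although DMSO evaporates slowly, 5–15% can reduce charging even of acid-unfolded protein, so the old windows could suggest a false loss.
2. Multiply the reference's average charge by 0.85–0.9 for a provisional centre.
3. Record the whole envelope of fresh protein in the exact sample solvent with final source settings, because laboratories report mixed effects.
4. Select the three adjacent states with the greatest summed intensity, and use m/z = M/z + 1.007, where M is the copper-free average mass. Compare lots against this matched control.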